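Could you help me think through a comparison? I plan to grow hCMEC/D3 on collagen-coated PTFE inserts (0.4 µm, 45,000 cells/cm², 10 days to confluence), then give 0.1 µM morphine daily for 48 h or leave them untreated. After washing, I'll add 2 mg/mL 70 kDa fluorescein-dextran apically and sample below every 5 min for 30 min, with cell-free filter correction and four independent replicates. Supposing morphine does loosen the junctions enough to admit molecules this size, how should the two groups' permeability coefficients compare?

I'll follow a cell through this. It spreads on collagen, meets its neighbours and slows its division. Could it pile up over ten days and block the pores? hCMEC/D3 cells are immortalised but largely contact-inhibited, and ten days is an ordinary culture period. To hide a leak, extra layers would have to cover most of the filter and resist dextran more than the junctions do. Occasional overlapping patches would not manage that, and the 0.4 µm pores are far wider than this roughly 12 nm molecule.

Next the cell spends two days in morphine, is washed, and sits through a half-hour assay. Could it reseal before I measure it? Rapid signalling may fade, but junction changes built up over two days, particularly in protein abundance, should generally take hours to reverse. With warm, gentle washes, I expect it to remain in much the same state, and the untreated cells experience the same handling.

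So, given the loosening you suppose, I expect a higher permeability coefficient in the morphine group. Dextran should accumulate roughly linearly below both monolayers, with a steeper slope after morphine, and the difference should remain after filter correction. Its size depends on how far the junctions open.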